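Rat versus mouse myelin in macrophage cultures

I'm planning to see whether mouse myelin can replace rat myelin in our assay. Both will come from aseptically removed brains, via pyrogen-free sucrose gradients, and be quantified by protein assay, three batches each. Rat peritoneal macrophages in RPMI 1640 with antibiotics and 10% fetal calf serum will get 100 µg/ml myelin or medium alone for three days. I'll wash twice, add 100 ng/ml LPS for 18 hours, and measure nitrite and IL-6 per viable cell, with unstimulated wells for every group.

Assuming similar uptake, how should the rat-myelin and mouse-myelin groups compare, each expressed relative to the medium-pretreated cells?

The first thing that could travel with myelin from brain to well is endotoxin, which over three days could make macrophages tolerant to LPS and imitate suppression by myelin. Aseptic dissection and pyrogen-free gradients leave little opportunity for that, however, and a false species difference would require contamination to track species across three batches each. The unstimulated wells would reveal marked activation, although not necessarily low-level tolerance. Endotoxin is therefore an unlikely influence here.

Next, the dose is set by protein, whereas much of the activity resides in lipid. Rat and mouse brain myelin have similar compositions, both roughly 70–75% lipid, so equal protein and similar uptake should deliver similar amounts of cholesterol and other lipids. Their modest protein sequence differences should matter little in a macrophage culture without a primed adaptive response.

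Washing then removes most free myelin while leaving the ingested load. Residual membrane could bind some LPS, but should do so similarly for both species. Nitric oxide should also partition between nitrite and nitrate alike in both groups, and expressing the results per viable cell accounts for cells lost during washing.

The two myelin groups should thus show about the same change relative to medium-pretreated cells, most likely reduced LPS-induced nitrite and IL-6, with little secretion in unstimulated wells. The two readouts need not change by the same proportion. Provided that rat myelin produces its usual effect and the mouse batches fall within a comparable range, mouse myelin is a reasonable replacement in this assay.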